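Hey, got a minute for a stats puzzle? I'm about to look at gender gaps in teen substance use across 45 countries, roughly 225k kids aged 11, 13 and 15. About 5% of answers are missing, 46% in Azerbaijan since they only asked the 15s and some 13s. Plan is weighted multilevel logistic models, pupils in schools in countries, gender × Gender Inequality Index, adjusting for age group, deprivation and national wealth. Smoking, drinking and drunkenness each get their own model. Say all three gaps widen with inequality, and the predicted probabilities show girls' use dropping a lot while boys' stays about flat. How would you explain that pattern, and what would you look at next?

Azerbaijan deserves a first look, because its respondents are older and it may sit towards the unequal end of the index, where it has leverage. However, its missingness arises mostly from who was asked, applies to both sexes and depends on age, which is in the model. Some distortion could remain if the gender gap changes with age. Even so, to create the pattern, one country out of 45, supplying roughly 1% of the answers if it is of average size, would need an extreme gap and heavy influence while the others showed little trend. A modest change in slope is much more likely.

Reporting is a second concern. Girls may conceal use more where it is stigmatised, which would affect all three outcomes together. This could exaggerate the decline, but explaining a large fall entirely would require a large share of female users to deny it in a confidential survey. The same stigma probably also reduces actual use.

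The third concern is attribution. Inequality travels with religion and wealth, and adjusting for wealth does not remove its sex-specific effects. Such factors could account for a meaningful part of the slope, although they would leave the descriptive pattern intact.

The likeliest reading is that the gaps really do widen, mainly because girls use less in more unequal countries. Stronger disapproval, closer supervision and less access to money and unsupervised socialising plausibly restrict girls while leaving boys largely unaffected. This remains a cross-sectional association, and the three outcomes are related expressions of it. Next, plot each country's age-standardised prevalence by sex, allow a random gender slope, and add gender interactions with wealth and age. Refit among 15-year-olds only and with each country omitted in turn, expecting little change without Azerbaijan. Then examine whether parental monitoring and evenings out with friends account for the girls' gradient.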